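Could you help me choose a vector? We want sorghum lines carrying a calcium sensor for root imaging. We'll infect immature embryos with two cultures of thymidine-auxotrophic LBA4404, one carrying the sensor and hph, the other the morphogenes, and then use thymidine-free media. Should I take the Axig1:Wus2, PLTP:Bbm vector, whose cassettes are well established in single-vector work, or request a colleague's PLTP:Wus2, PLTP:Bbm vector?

Most people would worry about two cultures overgrowing the embryos, but your strain can't keep multiplying without thymidine. I'd look instead at the fact that the cells making the growth stimulus aren't the ones you want to grow. A supply that is ample at its source can be too small next door, so success in the first role says little about the second.

Your useful cells will receive only the sensor, and will depend on WUS protein from neighbours that received the morphogenes. Axig1 is weak, and probably doesn't provide enough to share. You could get no sensor lines at all, and blame the sensor.

Request your colleague's vector. When morphogenes arrive in a separate culture, Wus2 needs a strong promoter such as PLTP, and having it on Bbm alone appears insufficient. The evidence for that explanation is limited, but this is the design known to work. Adjust both cultures to OD550 0.7, mix nine parts sensor to one part morphogene, and mature shoots on 20 mg/L hygromycin. Then use PCR to keep plants that have the sensor and lack both morphogenes.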